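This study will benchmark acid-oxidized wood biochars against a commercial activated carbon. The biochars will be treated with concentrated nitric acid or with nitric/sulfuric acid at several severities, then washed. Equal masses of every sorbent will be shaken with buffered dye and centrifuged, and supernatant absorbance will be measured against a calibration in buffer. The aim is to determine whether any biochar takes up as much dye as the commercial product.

Known dye will be added to each sorbent's solid-free leachate, and must read correctly, before any uptake is calculated. To make the leachate, we will shake the sorbent in dye-free buffer at the assay dose, time and temperature, centrifuge, and confirm the pH. One portion will receive the dye, and the remainder will serve as the blank.

We will then collect full spectra of the spiked portion and an ordinary test supernatant, subtract the blank from each, and compare both with dye in buffer. A sorbent qualifies when the spike is recovered and all measurable bands retain their position and shape.

This requirement protects the benchmark from a false winner. Nitric acid and severe mixed-acid treatments can produce biochar that moves some dyes' bands a few tens of nanometers to the red. A displaced band of the same height gives less absorbance at the calibration wavelength, so a biochar could appear to equal activated carbon while leaving more dye in solution. Such biochar can also release brown color after repeated washes, making its uptake look too small. Our bet is that the brown comes from the surface breaking down. For the shift we have only suspects, namely released material binding the dye, leached ions and wandering pH. Blanks alone would be insufficient, as they remove background without restoring the dye's spectrum.

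For qualifying sorbents, the outcome will be percent adsorption, 100 × (ci − cf)/ci, in which ci is the initial concentration and cf is the final concentration from blank-corrected absorbance.

Other sorbents will be listed as not quantifiable by absorbance, with their spectra shown. If we need a value for one of them, our first shot will be chromatography, accepted only if it recovers a known spike. No biochar will be ranked against the activated carbon until both have a valid measurement.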